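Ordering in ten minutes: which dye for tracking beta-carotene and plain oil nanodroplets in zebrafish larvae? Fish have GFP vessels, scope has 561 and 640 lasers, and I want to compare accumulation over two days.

Order DiD and use the 640 nm laser. It is well separated from GFP, and larval autofluorescence is low in the far red. A few milligrams of solid is plenty. Add DiI for the 561 nm line as the fallback if DiD is dimmed or out of stock, or a second colour if you want to inject both formulations together, in which case swap the dyes in a repeat.

- Start at about 0.1% of the oil by weight. Add it in ethanol and evaporate the solvent, then split that stained oil between both formulations.
- Measure the brightness of both finished emulsions at equal dilution before injecting. Cargo sharing a droplet can dim DiD even when their spectra are far apart, which would look like lower accumulation. Beta-carotene may or may not do this, but if it does, test DiI the same way or calibrate each formulation separately. Normalise each fish to its own image taken just after injection, though this won't correct for quenching that eases during digestion.
- Inject about 1 to 2 nL into the duct of Cuvier at two days post fertilisation. Image at roughly 1, 24 and 48 hours with fixed settings, including the caudal vein region, where particles often collect.
- Use casper fish or 0.003% PTU from one day, since pigment will obscure the later images, and keep some uninjected larvae for background.

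Over two days, some DiD can transfer to lipoproteins or remain after the oil is digested, so treat the late signal as cumulative delivery of label, which may no longer be in intact droplets.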